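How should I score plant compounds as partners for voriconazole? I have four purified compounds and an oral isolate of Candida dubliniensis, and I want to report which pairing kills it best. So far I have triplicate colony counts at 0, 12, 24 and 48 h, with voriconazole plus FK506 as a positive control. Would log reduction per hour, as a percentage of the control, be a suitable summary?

That summary could pick the wrong winner, because a fast initial drop can be followed by recovery. With fluconazole in C. albicans, FK506 and cyclosporin A can kill well on day one yet allow growth by day three, whereas a partner with the same early effect can keep counts down. The evidence is slim and may not carry over to your azole and species, so let a longer run decide.

Begin at roughly 10⁵ CFU/ml, include untreated and single-drug tubes, and plate daily through 72 h, even after blank plates. Spread washed cells on drug-free agar, using 100 µl undiluted as well as serial dilutions.

Your score is log₁₀(starting count/72 h count), and three or more is conventionally fungicidal. Pairings below the 10 CFU/ml limit share first place. Show the 24 h drop and any climb from the lowest count separately, and use FK506 only to judge early killing.

Also read the voriconazole MIC at 24 and 72 h. Unless it rises more than twofold, your isolate may have little tolerance for these compounds to abolish.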